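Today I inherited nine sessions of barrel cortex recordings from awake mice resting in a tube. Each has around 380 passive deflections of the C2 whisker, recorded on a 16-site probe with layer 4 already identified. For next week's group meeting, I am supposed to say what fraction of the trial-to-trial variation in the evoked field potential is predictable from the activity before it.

My reflex is to use onset level plus 1–5 Hz power over 1–50 Hz power. But that band comes from anesthesia, and these mice shift between waking states that differ up to about 20 Hz. I could miss a third of what is predictable, and adding the other fifteen sites is unlikely to restore it. I need to fit the band per session.

I'll hold back 30% of trials and summarize the first 25 ms in layer 4, minus onset voltage, with two principal components. Level will be the last 10 ms before onset relative to the mean from −1000 to −200 ms, causally filtered. Using two-second prestimulus spectra, I'll try numerators starting at 1, 3 or 5 Hz and ending anywhere above that from 5 to 45 Hz. Regressing the weights on level and ratio seems reasonable, with five-fold cross-validation in the training set choosing the band.

The evidence for tuning comes from few animals, so I'll check that it beats 1–5 Hz on my test trials by two resampling standard errors and that shuffles predict nothing. Every score I present will carry its band.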